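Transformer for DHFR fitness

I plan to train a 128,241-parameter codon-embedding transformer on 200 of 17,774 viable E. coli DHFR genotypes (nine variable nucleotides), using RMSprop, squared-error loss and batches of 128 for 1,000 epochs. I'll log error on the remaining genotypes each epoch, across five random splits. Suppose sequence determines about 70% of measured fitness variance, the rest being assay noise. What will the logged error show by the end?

You have about 640 parameters per training genotype, and 1,000 epochs gives 2,000 updates with no stated regularisation. That is ample to largely memorise 200 measurements, including the 30% of variance that is noise, and fitted noise carries into predictions for unseen genotypes.

Expect the logged error to fall early, reach a minimum, then climb and level off noisily, probably in all five splits, while training error approaches zero. Even the minimum will exceed the noise floor of about 0.3 times the fitness variance, and the final value will understate what the model could achieve. Reserve about 40 training genotypes for early stopping, and report that checkpoint's error on the remaining 17,574.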